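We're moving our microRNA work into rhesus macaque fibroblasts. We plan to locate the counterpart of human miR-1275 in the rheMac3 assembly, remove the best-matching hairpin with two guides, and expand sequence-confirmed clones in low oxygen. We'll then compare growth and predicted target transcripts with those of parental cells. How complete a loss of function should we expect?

Your prediction depends on the best match in a draft genome being the place where the RNA is made. Drafts tend to leave out long repeated regions. When a short sequence comes from one of those, the search may hand you a similar stretch elsewhere, with no sign that anything is missing.

In humans, miR-1275 is annotated on chromosome 6, but also lies within a 50-nucleotide transcript from the ribosomal DNA spacer promoter, and older assemblies omit most of those repeats. That promoter transcript occurs in some other primates too. If macaque repeats supply mature RNA, your deletion would remove only some of it, or none, and unchanged targets could persuade you that its function isn't conserved.

For your fibroblasts this is only a suspicion. Even the human results are mixed between labs: transcription doesn't establish mature output, and deleting the annotated gene can eliminate the RT-qPCR signal in MCF-7 cells.

So allow for anything from complete loss to no change, because the hairpin may not be the sole source. Before ordering guides, search the most complete macaque assembly available, plus a full ribosomal unit including its intergenic spacer. Use the mature sequence, since hairpin flanks from the wrong locus can hide a match. Regard each hit as a candidate, and don't estimate survival from copy number, as many repeats are silent. Then measure mature miR-1275 in every confirmed clone beside parental cells, with a synthetic RNA pool lacking it as the blank, before interpreting growth or targets.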